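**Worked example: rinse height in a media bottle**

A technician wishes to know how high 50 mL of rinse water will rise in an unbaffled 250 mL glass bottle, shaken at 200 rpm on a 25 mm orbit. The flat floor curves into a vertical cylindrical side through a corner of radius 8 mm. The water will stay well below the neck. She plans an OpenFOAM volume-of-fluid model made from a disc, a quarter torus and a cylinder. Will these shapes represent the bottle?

A quarter torus ends with its surface pointing straight up. Whether it joins the next piece smoothly therefore depends on that piece's slope.

In a conical flask the side leans inward, so a quarter torus leaves a kink that the glass does not have. In OpenFOAM simulations of a 250 mL conical flask with 40 mL of water, at 250 rpm on a 25 mm orbit, this lowers the crest and tail by as much as about 15 mm and adds a false shoulder. The remedy is to continue the arc through 90° + α, where α is the wall's angle from vertical.

The bottle's side is vertical, so α is zero and the required arc is exactly 90°. The quarter torus already meets the cylinder tangentially, 8 mm above the floor and at the full inner radius. No artificial corner exists.

The technician should mesh her three shapes as planned, run the simulation, and read the bulk liquid's height where the liquid fraction crosses 0.5 near the wall.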